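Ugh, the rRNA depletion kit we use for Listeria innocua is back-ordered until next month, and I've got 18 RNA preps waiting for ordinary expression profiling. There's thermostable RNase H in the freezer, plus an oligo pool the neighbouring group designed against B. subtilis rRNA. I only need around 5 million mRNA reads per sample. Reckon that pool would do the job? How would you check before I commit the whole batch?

It will probably work well enough, though less cleanly than in B. subtilis. The rRNAs are similar and long oligos tolerate scattered mismatches, but expect divergent stretches, especially in 23S, to survive. Your target is forgiving: 5 million mRNA reads takes roughly 12 million total at 50% rRNA, or 30 million at 80%.

1. Align the oligos to all the L. innocua rRNA operons. Flag clustered mismatches and uncovered stretches longer than about 50 nt, and check whether 5S is included.
2. Pilot two DNase-treated preps with RNA to spare, each with a no-enzyme control. Use the neighbours' protocol, or start with 500 ng RNA and 1 to 2.5 µg pool. Heat at 95 °C for two minutes without magnesium, cool slowly to 45 °C, add prewarmed RNase H and buffer, and incubate for 30 minutes. Hotter digestion improves specificity but penalises mismatched oligos.
3. Remove the oligos with DNase and clean up.
4. Run random-primed RT-qPCR for 16S and 23S, including poorly matched regions, normalised to an mRNA such as gyrB. Include no-RT controls. A shift of five cycles or more throughout is encouraging. Don't rely on a Bioanalyzer trace, since the peaks vanish even when sequenceable fragments remain.
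5. If you can, sequence the pilots to about a million reads each. Count multimapping reads when calculating the rRNA fraction, or it will look misleadingly good.

I'd commit at about 60% rRNA or less. If a few regions dominate the leftovers, order Listeria-specific 50-mers against them, which is cheap and usually takes days. If depletion is poor throughout, check the reaction on B. subtilis RNA and try more pool. The fallback is another supplier's pan-bacterial kit, as sequencing undepleted RNA could take 100 to 250 million reads per sample.

Use the same method for all 18, even if your kit turns up early, so that depletion bias doesn't masquerade as differential expression.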